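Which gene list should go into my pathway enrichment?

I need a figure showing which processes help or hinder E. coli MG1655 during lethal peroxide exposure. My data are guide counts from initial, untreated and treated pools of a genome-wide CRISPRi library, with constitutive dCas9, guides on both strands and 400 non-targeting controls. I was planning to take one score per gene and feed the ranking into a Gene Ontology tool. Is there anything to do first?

Yes, make sure translation genes get a usable score, or your figure may omit a major protective process. Their strongly repressing coding-strand guides drop out before treatment. Their template-strand guides repress mildly and persist, and ribosomal genes are so dosage-sensitive that mild repression still has an effect. Discarding these guides removes the pathway, while averaging across strands mixes its signal with low-count noise.

1. Label every guide by the strand it pairs with. Build the null from your non-targeting controls, because template-strand guides would bias it.
2. From frequencies, calculate baseline fitness as log2(untreated/initial) and response as log2(treated/untreated).
3. Set a count cutoff where replicate agreement deteriorates. Score a gene from its coding-strand guides if at least two pass in the untreated pool.
4. For essential genes that have lost those guides, use the template-strand guides and mark the scores as partial loss of function. This step matters most for your figure. A flat score is inconclusive, since repression may have been too slight.
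5. Average the chosen guides and calculate Z = (gene mean − null mean)/null standard deviation. Run Mann-Whitney tests against the null guides, correcting for multiple testing.
6. Run enrichment separately for the two strand classes, and plot template-strand responses by functional class. Otherwise, the many inactive guides will bury any ribosomal shift.

Expect translation to move toward tolerance, probably through slower metabolism or persistence. Avoid lumping essential genes together, because cell wall and replication knockdowns often sensitize. Direct evidence is limited to antibiotics in one species, so measure the shift for peroxide.

Before labeling a pathway protective, look for a modest baseline cost, which supports real knockdown. Slow growers can also look enriched because the untreated pool doubles more often. Confirm with absolute colony counts, using inducible knockdowns tuned to about 50–90% of control fitness without stress, preferably in genes that are last in their operons.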